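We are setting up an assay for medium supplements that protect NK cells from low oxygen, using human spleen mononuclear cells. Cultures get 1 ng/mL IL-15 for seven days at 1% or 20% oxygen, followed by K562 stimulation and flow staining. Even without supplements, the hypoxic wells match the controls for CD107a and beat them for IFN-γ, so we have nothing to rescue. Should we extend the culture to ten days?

Try day 3 instead. In blood cultures, both responses are suppressed then, but by day 7 CD107a equalizes and IFN-γ reverses, apparently because normoxic cells divide and lose cytokine output. Waiting longer is unlikely to help.

Evidence is thin and may not extend to spleen, so pilot both days, adding a division-tracking dye before seeding. Plot each arm's background-subtracted response, and compare IFN-γ within equal generations. A shrinking gap implicates proliferation. If you keep day 7, score rescue by target death, since killing can remain impaired despite normal degranulation.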